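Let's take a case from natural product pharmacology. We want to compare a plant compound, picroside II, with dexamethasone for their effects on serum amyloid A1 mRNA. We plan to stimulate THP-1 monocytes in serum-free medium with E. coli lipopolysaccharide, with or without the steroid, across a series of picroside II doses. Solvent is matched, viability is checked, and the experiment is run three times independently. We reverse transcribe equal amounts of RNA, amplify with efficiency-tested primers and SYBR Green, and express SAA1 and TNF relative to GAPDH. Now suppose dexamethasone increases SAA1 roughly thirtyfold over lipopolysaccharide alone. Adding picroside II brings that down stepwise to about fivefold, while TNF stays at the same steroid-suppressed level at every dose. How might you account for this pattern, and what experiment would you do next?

Let's follow the SAA1 message from cell to number. It is transcribed, partly degraded, extracted, copied and divided by GAPDH. Cell loss could distort the harvest, but viability is checked and RNA input is equal, and general losses in extraction or reverse transcription largely cancel in the ratio.

At the last step, could GAPDH itself be moving? To turn thirtyfold into fivefold, it would have to rise sixfold, or about 2.6 cycles. TNF shares that denominator, so it would appear to fall sixfold too, unless it happened to rise in step at every dose. Flat TNF makes that very unlikely, and we can confirm it from the raw GAPDH Cq values.

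Back at the source, glucocorticoid receptor cooperates with inflammatory factors such as NF-κB and C/EBP to induce SAA1, while repressing TNF. Could picroside II simply be weakening all steroid action? We would then expect TNF to rebound, unless the dexamethasone dose is so saturating that repression has capacity to spare.

Our likeliest reading is therefore a real, selective reduction of SAA1 induction that spares TNF repression. Picroside II could be impairing receptor-driven activation, inhibiting the cooperating inflammatory signal or destabilising the message. Next we would cross a dexamethasone titration with picroside II, with and without lipopolysaccharide, using mifepristone as an antagonist comparator and measuring SAA1, TNF, FKBP5 and GILZ. If FKBP5 and GILZ fall while TNF repression holds even at submaximal steroid, we have selective inhibition of transactivation. If they hold steady, we test the cooperating pathway and SAA1 decay.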